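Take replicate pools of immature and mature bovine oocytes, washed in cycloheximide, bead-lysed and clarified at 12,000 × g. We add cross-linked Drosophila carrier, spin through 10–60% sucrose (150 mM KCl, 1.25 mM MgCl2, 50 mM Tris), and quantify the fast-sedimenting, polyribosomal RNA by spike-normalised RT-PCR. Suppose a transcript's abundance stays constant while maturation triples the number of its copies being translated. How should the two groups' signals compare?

The signal counts transcript copies in the heavy fractions, so it should follow the number being translated, provided those fractions contain little else. An mRNA carrying several ribosomes sediments at roughly 150S or more, whereas most stored messenger particles run near or below the 80S monosome.

Oocytes hold much dormant mRNA, however, and some could travel in large particles or aggregates. As a rough illustration, let translation rise from 10% to 30% of copies. If 2% of the untranslated copies contaminate the heavy fractions, the ratio is 31.4/11.8, or about 2.7. Halving it to 1.5 would require a quarter of the dormant copies to sediment there. Clarification removes the largest aggregates, while dilution and 150 mM KCl discourage loose associations, so modest compression is likelier, unless the transcript is barely translated initially.

Polyribosomes must also survive the run. Uninhibited ribosomes would finish a typical coding sequence in a minute or two, far sooner than the spin ends, but cycloheximide and cold prevent this. The magnesium is low, yet within the range that preserves elongating ribosomes. The carrier supplies the bulk that nanogram quantities of oocyte RNA lack, and cross-linking limits its contribution to the RT-PCR.

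Mature oocytes should therefore give about three times the immature signal per oocyte, perhaps slightly less, corresponding to amplification roughly 1.6 cycles earlier. Random or gene-specific priming will keep changes in poly(A) length out of that ratio, and an EDTA-treated aliquot can estimate the background.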